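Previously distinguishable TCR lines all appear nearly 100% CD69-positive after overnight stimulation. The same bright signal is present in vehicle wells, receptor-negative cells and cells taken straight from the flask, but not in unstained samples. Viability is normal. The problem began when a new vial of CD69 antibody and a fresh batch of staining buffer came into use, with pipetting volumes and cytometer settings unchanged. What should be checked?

Check the new antibody's concentration first. The likeliest cause is excess antibody binding nonspecifically, because the same volume from a more concentrated vial delivers a larger dose. Compare the labels for concentration, clone and fluorophore, and check whether the old vial was a prediluted working stock. Bright staining straight from the flask and in receptor-negative cells points to the stain rather than activation.

The next suspect is the buffer, particularly omitted protein or accidental use of a permeabilisation buffer containing saponin. Make fresh PBS with 2% FBS and 2 mM EDTA.

One short experiment should separate these. Stain resting and stimulated cells with the new antibody in both the suspect and fresh buffers, using six to eight twofold dilutions from your usual amount. Add the old antibody if any remains. Stain for 20 to 30 minutes at 4°C and wash twice. Overnight PMA at 20 ng/ml provides a good positive control.

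If dilution restores the negative population, use the amount giving the best separation and record it in µg/ml. If only fresh buffer helps, discard the suspect batch. If neither works, borrow a proven CD69 antibody and ask the supplier to replace yours. Should that also stain resting cells brightly, thaw an earlier stock and test for mycoplasma. Repeat the affected comparisons, since moving the gate will not reliably rescue them.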